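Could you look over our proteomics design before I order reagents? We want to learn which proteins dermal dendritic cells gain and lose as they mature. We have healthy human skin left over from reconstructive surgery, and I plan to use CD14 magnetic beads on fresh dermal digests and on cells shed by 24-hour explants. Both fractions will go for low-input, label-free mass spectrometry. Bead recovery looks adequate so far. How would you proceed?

CD14 beads are the customary choice, but they capture macrophages from digests, including a non-autofluorescent CD1c− subset, that largely stay inside explants. Your emigrant fraction will be essentially CD1c+ dendritic cells, so macrophage proteins would appear lost during maturation. Switch to flow sorting and take non-autofluorescent CD14+CD1c+ cells from both sources, including weak positives judged against separate fluorescence-minus-one controls. This behaviour hasn't been seen uniformly across labs. Before booking the spectrometer, check that your used explants retain CD1c− cells and that isolated ones remain negative through a day's culture.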